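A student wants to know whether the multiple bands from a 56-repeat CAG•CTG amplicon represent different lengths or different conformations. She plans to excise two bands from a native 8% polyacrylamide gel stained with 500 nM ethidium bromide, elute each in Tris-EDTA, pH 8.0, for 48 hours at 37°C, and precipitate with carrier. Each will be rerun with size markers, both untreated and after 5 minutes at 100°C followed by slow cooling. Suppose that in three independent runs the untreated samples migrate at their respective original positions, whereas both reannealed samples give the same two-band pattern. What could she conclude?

The first thing to consider is whether two days at 37°C, followed by precipitation, lets the isolated structures rearrange before she deliberately melts them. That would matter if much of either sample converted, but her untreated lanes test exactly this, and each keeps its original mobility. Such stability is reasonable, because slipped CAG and CTG strands form hairpins, and realigning them requires breaking many base pairs.

PCR stutter is also plausible with 56 repeats, and strands of unequal length can form slow heteroduplexes. However, if the bands were simply a long and a short product, each would keep its own strand length through boiling, and they would not converge on one pattern. To mimic her result, both would need to contain much the same mixture of lengths, in which case strand pairing would still be what separates them.

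She can conclude that the bands are stable alternative conformations of essentially the same DNA, which interconvert on melting and reannealing. The likeliest pair is ordinary duplex and a slower slipped-strand form. The experiment does not establish the exact structure or exclude minor length variation within each band, which a denaturing gel could assess.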